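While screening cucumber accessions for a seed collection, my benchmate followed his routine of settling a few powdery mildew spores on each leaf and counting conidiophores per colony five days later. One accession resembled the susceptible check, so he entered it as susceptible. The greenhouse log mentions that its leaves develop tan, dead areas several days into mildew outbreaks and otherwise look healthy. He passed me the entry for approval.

Retest this accession at about 100 conidia/mm² and count conidiophores per mm² on day seven before classifying it. The tan areas suggest delayed, infection-induced necrosis, which could restrict a fungus that depends on living tissue. With only a few spores, that response may be slight and come too late to affect a day-five count.

Expose the accession and the check together, with agar-coated coverslips among them to confirm the dose. Include uninoculated plants, and repeat the sparse routine in parallel to assess early growth. Take a leaf from each of ten or more plants per accession, stain with trypan blue, and examine five random fields on each. Do not skip a field because it is dead or has no fungus. Divide mature conidiophores by the total area viewed, as individual colonies will be indistinguishable. Confirm the outcome with a fresh inoculation.

The dose and day are borrowed from Arabidopsis and may need adjusting for cucumber. Watch a few plants first and schedule sampling about three days after browning starts. I would approve the entry if sporulation still matches the check well after lesions form.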